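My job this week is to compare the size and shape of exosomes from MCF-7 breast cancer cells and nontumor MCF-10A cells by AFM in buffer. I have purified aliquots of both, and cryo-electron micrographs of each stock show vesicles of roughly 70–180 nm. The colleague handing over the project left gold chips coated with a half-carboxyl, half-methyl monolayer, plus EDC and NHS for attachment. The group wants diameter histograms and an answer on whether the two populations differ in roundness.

The support will shape my answer more than any calculation. Those chips sound mild because they carry no polycation, but hydrophobic contact and direct amide bonds probably drag membranes down. I could get few particles, diameters about half what they should be, and extra flattening of the possibly softer tumor vesicles. If the cause is rupture or selective capture, no volume formula will help. I will start with poly-L-lysine/glutaraldehyde on mica instead.

1. I will cover freshly cleaved mica with 100–200 µL of 0.01% (w/v) poly-L-lysine, then 100–200 µL of 0.2% glutaraldehyde in water, then about 15 µL of exosomes in amine-free buffer. Each incubation lasts 30 minutes and ends with a thorough rinse in PBS, pH 7.2.
2. Keeping samples under PBS, I will scan within a day in tapping mode with a cantilever near 0.1 N/m.
3. For about 100 particles per line, I will record height H and width at half height W. For rounded particles much taller than the tip radius r, the diameter is approximately D = W cos θ − 2r(1 − sin θ), with θ the tip half-angle.
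4. Assuming ellipsoids, I will estimate suspension diameters as (D²H)^(1/3) and plot H/D against them. A negative slope means that larger ones flatten more. Mean H/D could fool me, since fragments can look round.
5. I will overlay my histograms on the cryo-EM sizes. Sparse fields lacking large vesicles point to breakage or biased capture, and normal heights with excessive widths point to aggregation. If these checks fail, I will try another surface and keep the better match.

The case for mica rests on little evidence, which does not separate substrate, wettability and linker effects, so that overlay matters. Even on mica I expect H/D around 0.6–0.7, and I will describe the shapes as those of immobilized vesicles.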